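A thin brown film floating in a storage bath can be all that remains of a filter's molybdenum disulfide coating. Freshly deposited layers can peel off in water, probably for want of close contact with their support. Brief, mild drying beforehand helps them hold.

Gene-delivery vectors printed as tiny islands pose a related difficulty. Rinsing around the time that cells are added can put constructs on the wrong islands, possibly by washing vector or loose cells across. In each, routine wetting appears to rearrange a prepared surface.

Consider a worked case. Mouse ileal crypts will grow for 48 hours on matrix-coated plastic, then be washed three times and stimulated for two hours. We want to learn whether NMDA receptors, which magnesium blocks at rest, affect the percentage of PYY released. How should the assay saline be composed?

The culture is another deposited layer, and any liquid that loosens it changes what is measured. Crypts shed in washes reduce the signal, while those shed during stimulation deplete the lysate and mimic increased release.

Living crypts cannot be dried down, so the remedy lies in the buffer. Omitting Mg²⁺ is tempting, and GLUTag cells tolerate it, but limited observations show that established crypts can detach rapidly even with calcium present. Use 1.2 mM MgCl₂ and 2.6 mM CaCl₂ throughout. Reduce stimulation Mg²⁺ only after a full-length pilot shows unchanged crypt counts in marked fields. If no reduction is tolerated, try easing the block with modest KCl depolarization, against KCl-matched controls.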